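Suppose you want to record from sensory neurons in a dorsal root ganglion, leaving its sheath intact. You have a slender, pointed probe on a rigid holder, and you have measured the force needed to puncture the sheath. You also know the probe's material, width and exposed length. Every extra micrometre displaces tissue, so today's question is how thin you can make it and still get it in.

That force arises as the tip presses on a tough, rounded, movable surface. Even a sharp point can skate, or the ganglion can roll, so probes with a severalfold margin under the usual pinned-tip assumption still buckle. Treat the tip as free. Require π²EI/(KL)² to exceed the puncture force with K = 2 instead of 0.7, where E is Young's modulus, I the smallest second moment of area and L the exposed length. You need about eight times the bending stiffness, or twice the thickness, before adding any safety margin. Evidence is limited, so film repeated insertions into fresh tissue.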